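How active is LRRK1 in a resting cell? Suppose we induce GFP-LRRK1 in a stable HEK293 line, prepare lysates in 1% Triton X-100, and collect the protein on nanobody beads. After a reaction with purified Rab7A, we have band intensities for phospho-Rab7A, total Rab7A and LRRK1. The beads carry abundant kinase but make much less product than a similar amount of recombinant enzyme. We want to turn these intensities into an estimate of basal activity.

While little substrate has been consumed, the phosphorylated fraction F is proportional to enzyme amount E, reaction time t and activity per molecule. That activity is the value we want, a, multiplied by the fraction s that survives isolation:

F ∝ E × t × a × s.

At a fixed time, it follows that

(phospho-Rab7A / total Rab7A) / LRRK1 signal ∝ a × s.

Normalising removes E but leaves s, so good recovery cannot validate the measurement. Triton gives normal E and low s. With 0.3% CHAPS or the costlier 1% digitonin, activity stays closer to that of recombinant enzyme. The procedure must therefore protect s.

1. Make the lysis buffer with 0.3% (w/v) CHAPS, 50 mM HEPES pH 7.4, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Freshly add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. Starve cells of serum overnight. Give positive controls 160 nM PMA for 30 minutes, which should raise a roughly sevenfold.
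3. Lyse each 10 cm dish in about 0.5 mL on ice for 10–20 minutes. Spin at 11,000–21,000 × g for 10 minutes at 4 °C.
4. Bind 1 mg of lysate to 10 µL of beads for two hours in the cold.
5. Still excluding Triton, wash twice in HEPES buffer containing 500 mM NaCl, once with 150 mM NaCl, and once in kinase buffer.
6. React with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Blot for phospho-Ser72, total Rab7A and LRRK1, using kinase-inactive LRRK1 as background.

The size of s is poorly established, so compare matched Triton and CHAPS preparations with recombinant enzyme.

Cellular phospho-Rab7A forms before lysis, so s does not enter direct lysate blots. Triton suits those, since the milder detergents extract about half as much Rab7A.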